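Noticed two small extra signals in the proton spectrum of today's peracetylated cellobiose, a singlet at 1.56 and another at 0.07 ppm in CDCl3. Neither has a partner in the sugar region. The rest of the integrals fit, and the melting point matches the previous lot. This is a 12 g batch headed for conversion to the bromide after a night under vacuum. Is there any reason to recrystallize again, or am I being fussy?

There's no reason to recrystallize again. In CDCl3, the singlet at 1.56 ppm is water and the one at 0.07 ppm is silicone grease. The water usually comes from the NMR solvent or tube, and the grease from a joint or stopcock. With the integrals and melting point both right, another crystallization would only cost you material.

Neither will trouble the bromide step. A trace of silicone is harmless, and the night under vacuum will deal with surface moisture. Break up any lumps and spread the solid thinly before it goes on the pump. Don't be surprised if the water peak is still there tomorrow, since a blank of your CDCl3 will probably show it too.

The moisture worth worrying about comes after the reaction, because the bromide hydrolyzes. Keep the aqueous washes ice cold and quick, remove all the acid, and evaporate at about 30 °C or below. Then use it promptly or store it dry and dark in the freezer.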